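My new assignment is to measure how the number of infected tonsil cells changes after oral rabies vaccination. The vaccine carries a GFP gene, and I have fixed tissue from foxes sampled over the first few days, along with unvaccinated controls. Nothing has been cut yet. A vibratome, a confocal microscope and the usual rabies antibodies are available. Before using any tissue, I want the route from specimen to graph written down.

The decision that matters most is what I call infected. GFP matches nucleoprotein (N) on the first day, but afterward N accumulates and some strongly stained cells are not green. Insisting on GFP would shrink the later counts and could make persistent infection look cleared. N will therefore define infection, and GFP will only describe the cells.

1. I will take systematic slices of about 150 µm, keeping the surface epithelium intact because the scattered foci lie there.
2. I will apply rabbit anti-N, an Alexa 568 secondary and Hoechst. If I clear the slices, I must verify that GFP survives.
3. I will search tiled overviews in the N channel. Hunting for green patches would bias the sample before counting began.
4. I will record sequential stacks at 405, 488 and 561 nm, fine enough to resolve inclusions.
5. I will set an N threshold from unvaccinated tissue and secondary-only controls, then count every nucleated cell whose cytoplasm exceeds it.
6. Only then will I measure GFP, listing double-positive, N-only and GFP-only cells by animal and day.
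7. I will compute density = (double-positive + N-only) / surveyed volume, with focus-free regions included in the denominator.

N-only cells should contain cytoplasmic inclusions, and I will flag debris or purely phagosomal signal. GFP-only cells need checking for autofluorescence or poor antibody penetration.

The evidence for the mismatch is sparse and qualitative, so I must measure f, the fraction of N-positive cells without GFP, for each day. I will graph it beside both the N and GFP densities. If green counts fall while N holds steady, reporter loss is the likely reading. I cannot assume that anti-GFP staining would repair this, as that is untested.

Finally, N can persist without productive infection, and negative slices would not establish that vaccination failed.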